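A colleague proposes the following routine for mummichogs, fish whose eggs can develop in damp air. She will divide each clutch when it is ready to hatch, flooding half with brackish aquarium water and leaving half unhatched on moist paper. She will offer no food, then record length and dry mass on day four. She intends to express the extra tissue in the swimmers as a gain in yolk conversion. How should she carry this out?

Comparing final sizes of unfed siblings is the standard approach, but it assumes that both groups live entirely on yolk, and size cannot confirm that. Hatchlings with working mouths can swallow whatever the water holds.

The warning comes from the frog *Leptodactylus fragilis*. Unfed larvae placed in apparently clean water at about 12 days old show brown-filled guts, signs of feces and no visible yolk two days later, while smaller siblings on land remain yolk-packed. They probably ingest something, which may or may not add to growth that faster yolk use probably supports. This should not be assumed for fish, so I recommend checking as follows.

1. Above all, inspect both groups. Photograph them from below at flooding and at matched ages, including several within two days, removing egg coverings from sampled embryos as needed. Record yolk and gut contents separately, and see which comes first, the size gap or any new contents.
2. Take parallel dry masses of yolk and yolk-free body, excluding egg coverings. Divide body mass gained by yolk mass lost to obtain efficiency.
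3. Should contents appear, compare smears from both groups by compound microscopy. Fibers, algae or grit in swimmers alone establish ingestion, but not extra growth.
4. Should the contents be formless, repeat with rinsed hatchlings kept individually in sterile-filtered water of the same salinity. Their absence suggests an outside source, whereas persistence could reflect the fish's own waste or carried-in microbes.
5. Against an outside source, try rinsing and filtration first, and verify by looking at the guts again.

Any difference should be assigned to hatching into water as a whole. If the guts stay clear, she can keep her day-four calculation. If they fill, she should use only earlier dry masses, or, lacking those, report size and give both yolk use and incidental feeding as possible contributors.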